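A well coated with nothing but milk should catch few phage. Yet phage displaying a selective, greasy peptide on a long tagged linker can stick there. Shorten the linker and selectivity returns, for reasons unknown.

Or take a light-driven pump expressed in frog eggs. Fuse a fluorescent protein directly to its tail and its current can vanish, so that a good pump is scored as dead. The mechanisms needn't match, but each time the construct's behaviour is blamed on the molecule inside it.

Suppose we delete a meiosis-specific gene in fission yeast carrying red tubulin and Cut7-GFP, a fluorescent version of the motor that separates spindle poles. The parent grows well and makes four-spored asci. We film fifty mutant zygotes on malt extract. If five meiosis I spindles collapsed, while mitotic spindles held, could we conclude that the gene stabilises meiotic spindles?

Notice that we, too, are watching a construct, and an appendage can interfere with whatever carries it. Cut7 is our pump, and the healthy parent has only passed easy tests. We might credit the deletion with the tag's effect.

In fact, tagged motors can pass growth, mitotic and spore checks yet falter in meiosis I. With Cut7-GFP alone, expect roughly one spindle in ten to collapse. So film parent and mutant, each with and without the motor tag, in rich-medium mitosis, mating-medium mitosis and meiosis I. Score defects phase by phase, and trust the fusion only where it matches untagged Cut7. Claim a stabilising role only if the deletion increases collapse with the motor untagged.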